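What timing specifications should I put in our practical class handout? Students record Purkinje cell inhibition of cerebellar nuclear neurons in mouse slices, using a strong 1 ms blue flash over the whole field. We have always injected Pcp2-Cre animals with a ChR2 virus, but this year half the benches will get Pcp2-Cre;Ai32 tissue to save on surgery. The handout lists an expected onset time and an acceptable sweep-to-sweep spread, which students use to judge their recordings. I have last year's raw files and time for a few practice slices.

Print two expected onset times, one for each kind of tissue, and start with a single limit for the spread.

The Ai32 currents may start later, presumably because axons with less ChR2 take longer to reach threshold. It seems natural to loosen the jitter limit too, perhaps doubling it. However, an axon driven hard can be late and still punctual. A delay that recurs on each sweep moves the mean and contributes nothing to the standard deviation. Many axons also contribute to each current, which should smooth out their individual fluctuations. A doubled limit would let students accept poor recordings, while the old onset time could make them discard good ones.

To fill in the handout:

1. Give all benches the same conditions. A reasonable starting point is 1 ms at about 5 mW/mm², every 30 seconds, at 32–34°C, with ionotropic glutamate and GABA-B receptors blocked. Use last year's files only if the settings match.
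2. In your practice slices, time each individual sweep from the start of the light to the start of the current. Do not average the traces first.
3. Graph these times in recording order to catch drift, which exaggerates spread. Falling amplitude alone is not evidence of bad timing.
4. For each neuron, take the mean as latency and the standard deviation as jitter.
5. Run separate Mann–Whitney tests on the two measures, and report confidence intervals. Take the Ai32 onset range from these recordings, without pooling it with the viral range.

Tell students that lateness alone does not indicate an extra synapse. The fair benchmark is a known direct connection in tissue with the same expression route. Scattered onsets or missed responses call for varying the light power and considering indirect recruitment.

Equal jitter rests on modest evidence from a different pathway, so confirm it before printing. Weak lamps, few surviving inputs or another opsin could change the answer.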